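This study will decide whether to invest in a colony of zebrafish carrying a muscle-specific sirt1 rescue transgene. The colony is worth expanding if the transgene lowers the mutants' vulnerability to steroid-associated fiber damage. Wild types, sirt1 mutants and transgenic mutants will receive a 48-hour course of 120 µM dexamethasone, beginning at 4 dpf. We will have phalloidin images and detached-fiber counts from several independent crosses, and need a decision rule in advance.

Rescue can be judged only if the mutants have damage to rescue. This course activates atrophy genes but leaves fibers looking intact, so direct fixation could make a useful transgene appear worthless. We will therefore include terminal heating, after which treated sirt1 mutants show more detachment than the mild amount in wild types. Its superiority to direct fixation for distinguishing genotypes remains unproven.

Each genotype will be assigned to steroid or vehicle, with and without heat, and none will be warmed before dosing. When the course ends, awake larvae will spend 1 hour at either 39 °C or 28.5 °C. We will check for comparable swimming, fix promptly, stain, and count fibers retracted from somite boundaries with identities concealed. Injury in vehicle-treated wild types will call for a shorter challenge. If detachment is absent everywhere, we will verify fbxo32 and trim63a induction in unheated siblings.

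The reason heat exposes damage is unsettled. Sedentary larvae may scarcely load their weakened fibers until warmth makes them swim, but that idea is untested. Heat could instead harm muscle that is already under protein stress.

A side experiment will use the mutants, since wild-type damage may be too slight to compare. Steroid and vehicle siblings will spend an hour awake at 28.5 °C, awake at 39 °C, or immobilized in tricaine at 39 °C, with immobility and survival confirmed before blind scoring. If heat clearly adds drug-dependent detachment and tricaine prevents it, movement is needed, although heat may still contribute. If the added detachment persists, swimming is not required. Neither outcome changes the main protocol or its label, susceptibility to detachment under heat challenge.

For each genotype, we will subtract heated vehicle counts from heated steroid counts, reporting unheated values alongside. We will expand the colony if mutants exceed wild types on this measure and the transgene consistently narrows that gap across crosses.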